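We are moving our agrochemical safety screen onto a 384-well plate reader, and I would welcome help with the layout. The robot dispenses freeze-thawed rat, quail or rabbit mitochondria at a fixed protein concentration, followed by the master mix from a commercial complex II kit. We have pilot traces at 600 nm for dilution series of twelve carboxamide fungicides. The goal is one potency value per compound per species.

Traces like yours arise when a quinone supplied in the kit carries electrons to a dye. That quinone competes with carboxamides, understating potency by an amount that may vary among species. Replace the mix with buffer containing succinate, cyanide and rotenone, but no quinone or antimycin. Dispense mitochondria by matched uninhibited complex II activity. After preincubation with compound, add 50 µM oxidized cytochrome c, read at 550 nm and subtract malonate wells. Give each series a twin using 20 mM glycerol-3-phosphate instead, also on endogenous quinone. Similar IC50s warn that complex III may contribute.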